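When a blocker reaches two processes that feed one signal, subtraction hands you their combined effect under a single name. Take neurons bathed in low calcium and magnesium. You add gadolinium to measure sodium leaking inward, but it seems to stop an unidentified outward current as well. Near resting voltage the changes partly offset each other, and you underestimate the leak. Now let's leave neurons behind.

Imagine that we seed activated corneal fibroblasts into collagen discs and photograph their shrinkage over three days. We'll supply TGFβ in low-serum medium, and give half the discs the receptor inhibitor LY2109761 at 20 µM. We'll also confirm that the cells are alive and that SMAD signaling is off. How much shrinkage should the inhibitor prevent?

Again we're taking a difference at just one setting, so an opposing action would be invisible. Disc size is our current trace, and the inhibitor is our gadolinium. If it also encourages pulling, it may prevent very little shrinkage, and we'd dismiss a receptor that matters.

Neurons can't tell us whether it does, but skin fibroblasts give us grounds for suspicion. There, 2 µM suppresses collagen remodeling, while 20 µM induces it with no TGFβ added, probably through off-target activation of MEK–ERK. Both of our checks would miss that.

For corneal cells, then, measure shrinkage at threefold steps from 0.25 to 20 µM, and include discs with inhibitor alone. Look for shrinkage that falls and then returns, or drug-only discs that contract more than vehicle controls. If you see either, drop to the lowest dose that suppresses SMAD and shrinkage without activating ERK.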